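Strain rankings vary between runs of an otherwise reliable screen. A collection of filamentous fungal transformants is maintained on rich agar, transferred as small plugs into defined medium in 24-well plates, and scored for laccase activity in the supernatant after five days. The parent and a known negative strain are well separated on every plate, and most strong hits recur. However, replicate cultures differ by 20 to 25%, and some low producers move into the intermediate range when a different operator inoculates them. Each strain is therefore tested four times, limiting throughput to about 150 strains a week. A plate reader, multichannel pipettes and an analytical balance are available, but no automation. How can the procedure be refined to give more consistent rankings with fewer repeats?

Standardize the inoculum first, as the operator effect points strongly to the plugs. They differ in the amount and age of mycelium and carry over rich agar, which alters both growth and laccase expression.

- Use a measured suspension. If the strains sporulate, start with about 100,000 washed spores per mL of culture. Otherwise, briefly bead-homogenize a short preculture in defined medium, adjust to a common turbidity and inoculate at 5 to 10% with wide-bore tips.
- If that is too laborious, improve the plugs. Grow strains for one passage on defined agar poured to a fixed volume, and cut with a 3 or 4 mm punch from the margin of colonies of equal age.
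- Control evaporation. Use breathable seals, a humidified incubator and randomized positions. Weighing plates at the start and end will reveal water loss. Add any copper inducer to the bulk medium.
- Measure initial rates. Read clarified supernatant kinetically at fixed pH and temperature, at 420 nm if using ABTS, and dilute samples that are not linear.
- Normalize within plates. Express activity relative to the median of three parent wells. For shortlisted strains, also report activity per dry mass to distinguish poor growth from low production, pooling wells if each yields only a milligram or two.

Before switching, have two operators test the same 12 strains, spanning the activity range, in triplicate with the old and new inocula. Assay each supernatant twice. Disagreement between those readings implicates the assay, whereas disagreement only between cultures implicates inoculation or growth. A reasonable target is a coefficient of variation of 10 to 15% with no operator shift. If rankings still move, sample on days four, five and six, since strains may peak at different times.

Low producers that barely grow without the rich plug may be auxotrophs. These can survive even minimal-medium selection after Agrobacterium transformation, possibly fed by neighboring cells. Purify them on rich agar, and rank them separately if adding amino acids, vitamins or nucleobases to the defined medium restores growth and laccase.

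At 15% variation, duplicates are about as precise as your present four replicates, allowing roughly 300 strains a week. If only strong hits matter, screen once and retest the best 10 to 15% in quadruplicate from fresh precultures.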